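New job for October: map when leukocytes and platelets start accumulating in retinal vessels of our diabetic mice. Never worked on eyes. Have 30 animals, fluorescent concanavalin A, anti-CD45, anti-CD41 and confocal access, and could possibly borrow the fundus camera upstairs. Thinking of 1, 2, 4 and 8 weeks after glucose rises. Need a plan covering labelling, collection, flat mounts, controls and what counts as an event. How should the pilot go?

Use six mice for practice, then four diabetics and two age-matched controls per time point, enough for trends only.

Concanavalin A perfusion shows firmly adherent leukocytes but flushes away rolling cells and loose platelets. I'd therefore inject fluorescent anti-CD41 intravenously at a non-depleting dose, then tie off and remove one eye under terminal anaesthesia. Perfuse the other with PBS, concanavalin A (20 to 40 µg/mL), then PBS.

Fix eyes in 4% PFA for an hour, dissect the retinas, stain for CD45 and mount with four radial cuts. Counterstain unflushed vessels with isolectin B4.

Count intraluminal CD45-positive cells and CD41 clusters above a preset size per retina, blinded, analysing flushed and unflushed eyes separately. Borrow the camera if it records fluorescence video, which distinguishes stalled from passing cells.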